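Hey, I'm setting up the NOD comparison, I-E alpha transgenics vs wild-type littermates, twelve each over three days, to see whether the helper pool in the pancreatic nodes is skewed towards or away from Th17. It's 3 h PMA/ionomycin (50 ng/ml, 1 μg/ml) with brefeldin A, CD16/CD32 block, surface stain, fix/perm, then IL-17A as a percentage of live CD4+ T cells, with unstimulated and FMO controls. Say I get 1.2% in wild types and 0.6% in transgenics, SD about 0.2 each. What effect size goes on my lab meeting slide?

Let's check what this assay relies on. It is well established for ordinary mouse lymphoid suspensions, and needs viable, already differentiated T cells that respond quickly and remain identifiable as CD4-positive. NOD pancreatic nodes give us that. PMA and ionomycin bypass the T cell receptor, so adding I-E shouldn't alter the stimulus. PMA can lower surface CD4, but mouse cells usually remain easy to gate after three hours. We'd need to lose half the IL-17 producers selectively in one genotype to create this result, which is implausible.

Next we look at the denominator. Could the transgenics have just as many Th17 cells, diluted by other CD4 cells? That would take roughly a doubling of the CD4 pool, which is a lot between littermates. More importantly, we're asking whether the pool is skewed, and that is a question about proportions. Even dilution would leave it less Th17-rich. We'd only need counts to claim fewer Th17 cells per node.

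Now we do the arithmetic. The difference is 0.6 percentage points, and its standard error is 0.2 times the square root of 2/12, or about 0.08. That gives us a 95% confidence interval of about 0.43 to 0.77 points.

So our slide can say that the pool is skewed away from Th17: IL-17A-positive cells fall from 1.2% to 0.6% of CD4 T cells, a 50% relative reduction, or 0.6 percentage points (95% CI 0.43 to 0.77, twelve mice per group). If we want a standardised effect too, Cohen's d is about 3.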